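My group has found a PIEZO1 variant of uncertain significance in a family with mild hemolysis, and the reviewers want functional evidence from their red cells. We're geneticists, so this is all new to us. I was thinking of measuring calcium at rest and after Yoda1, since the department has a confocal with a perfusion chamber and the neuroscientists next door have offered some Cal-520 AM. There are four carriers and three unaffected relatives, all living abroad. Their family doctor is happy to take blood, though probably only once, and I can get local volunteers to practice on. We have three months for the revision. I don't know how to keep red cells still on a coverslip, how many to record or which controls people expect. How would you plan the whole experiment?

Your plan is sound, and Cal-520 is suitable. Spend a month practicing, and bleed the family by week six. Request citrate-phosphate-dextrose-adenine (CPDA) and EDTA tubes from all seven plus an unrelated volunteer, couriered together overnight at 4°C, never frozen, with blood counts and smears done locally. Cold and fuel help stop resting calcium drifting upward. This varies between labs, so compare resting and Yoda1 signals in fresh and mock-shipped practice blood. Carriers' cells could be cold-sensitive, so send spare CPDA tubes in insulated ambient packaging. Start consent and import paperwork now.

Wash the CPDA cells three times in HEPES-buffered Tyrode's with glucose and 1.8 mM calcium. Load at about 0.5% hematocrit with 5 µM dye for an hour at 37°C, wash, and settle for 15 minutes on lightly poly-L-lysine-coated coverslips without albumin. Check that the baseline is flat, as calcium can briefly overshoot after citrate. Perfuse gently, since shear activates PIEZO1.

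Using low 488 nm power, image every five seconds, for two minutes at rest and ten after Yoda1. Choose a submaximal dose during practice, starting around 0.5 to 1 µM, since saturation can hide gain of function. Include DMSO vehicle, calcium-free buffer and a final ionomycin addition to confirm loading. GsMTx4 inhibition is a useful extra.

Record at least 100 cells on each of three coverslips per person, blinded to genotype. Compare amplitude and percentage responding, treating each person as one replicate.

Book ektacytometry for the EDTA tubes too, because a left-shifted curve independently supports dehydration and gives you evidence even if imaging fails.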